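Replacing culture medium is meant simply to deliver a compound. In Chlamydia-infected cells, however, the exchange itself reduces infection-induced methyl marks on histones, possibly by restoring enzyme cofactors. Solvent controls then understate what infection does, and only untouched wells expose the loss. A control cannot reveal its own effect.

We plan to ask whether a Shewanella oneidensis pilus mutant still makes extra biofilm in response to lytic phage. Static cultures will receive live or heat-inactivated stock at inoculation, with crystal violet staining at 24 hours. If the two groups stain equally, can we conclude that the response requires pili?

As with the refed cells, every well will have been treated, so the resting level is unknown. Heated stock can itself increase biofilm, and equal staining could mean that both groups rose. We might wrongly call the mutant unresponsive. The effect is unexplained and varies between labs, so check it. Unlike refeeding, it may not be shared by both groups, so the baseline must change.

1. For both mutant and parent, give 200 µL cultures 10 µL of live stock, equally diluted heated stock or plain medium.
2. Divide blank-corrected means by each strain's plain-medium mean.
3. Report heated stock as a separate treatment.
4. Judge the mutant by comparing its live-to-medium ratio with the parent's.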